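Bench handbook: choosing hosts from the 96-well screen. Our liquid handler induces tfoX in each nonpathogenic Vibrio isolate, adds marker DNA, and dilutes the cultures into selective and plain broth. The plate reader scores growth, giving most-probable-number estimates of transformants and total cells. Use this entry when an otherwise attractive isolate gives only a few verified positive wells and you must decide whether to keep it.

1. Swap in an inducible tfoX-qstR operon before discarding the isolate or deleting its dns nuclease gene. DNA uptake also needs QstR, which some strains underproduce. Retain tfoX, because qstR alone does little.
2. Run empty-vector and tfoX wells alongside, with equal donor, to isolate the effect of QstR. Include an efficient strain, which should change little.
3. Divide transformant estimates by viable estimates, and compare replicates logarithmically, since gains can exceed a hundredfold.
4. Rerank on your own measurements. Evidence for rescue is sparse, and wholly negative isolates may stay negative.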